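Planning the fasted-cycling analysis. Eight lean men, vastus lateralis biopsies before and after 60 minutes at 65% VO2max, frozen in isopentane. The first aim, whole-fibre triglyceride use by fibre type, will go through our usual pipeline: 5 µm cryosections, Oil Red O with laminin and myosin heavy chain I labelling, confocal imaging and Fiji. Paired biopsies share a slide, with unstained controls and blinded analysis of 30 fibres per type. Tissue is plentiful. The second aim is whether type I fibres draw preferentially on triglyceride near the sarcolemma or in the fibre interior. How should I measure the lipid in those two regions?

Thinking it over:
The easy extension would be to shrink each laminin outline in Fiji and measure Oil Red O in the rim and the core. Fibre identity would be secure, and sharing slides would control staining variation. The rim's smaller area is no obstacle if I express lipid as an area fraction. But would that rim actually represent the pool I mean?

Subsarcolemmal lipid sits between the membrane and the outermost myofibrils, in an irregular space often a micrometre deep or less. Laminin lies outside the membrane, and confocal blur is appreciable beside droplets only about half a micrometre across. A band wide enough to measure reliably would include intermyofibrillar droplets, so use of the interior pool could appear as peripheral use. Droplets that shrink below detection during exercise would further distort the comparison if their starting sizes differ between regions.

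Preparation matters too. Thawing and drying unfixed sections, followed by a solvent-based stain, can shift, merge or extract droplets. That is tolerable for a paired whole-fibre estimate, but here position is the measurement. Switching to BODIPY would improve the staining without revealing the myofibrillar boundary. Electron microscopy shows that boundary directly, and I have tissue to spare. Its drawback is losing my myosin label, although Z-line width in longitudinal sections, supported by mitochondrial content, should identify type I fibres adequately.

I'll keep the usual pipeline for the first aim and use transmission electron microscopy for the second. A small piece of every biopsy must go into glutaraldehyde before the rest is frozen, followed by osmium, since thawed material would be a poor substitute. I'll point-count lipid in blinded, systematically sampled subsarcolemmal and intermyofibrillar fields from several type I fibres per biopsy, then compare fractional depletion within each man. I'm fairly confident this separates the pools properly, though with eight men and patchy peripheral lipid, a small preference could still go undetected.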